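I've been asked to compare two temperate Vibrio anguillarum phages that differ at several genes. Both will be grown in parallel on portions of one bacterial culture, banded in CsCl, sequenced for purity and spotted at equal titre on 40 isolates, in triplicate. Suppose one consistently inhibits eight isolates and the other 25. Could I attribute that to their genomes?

I'd be crediting genes for a difference in performance, so I should ask whether upbringing could explain it. Diatoms grown with a little bacterial broth give more colonies in a later DNA transfer than equal numbers grown without it, possibly because their physiology changes. These phages have their own version: the producing strain can alter spot-test range severalfold with no sequence change, despite purification and matching restriction-modification genes. Eight against 25 is well within that reach.

But that explanation requires two different histories, and these stocks will have one. They'll come from the same culture at the same time and be handled alike, leaving no difference in host to carry into the assay.

So yes, I could attribute the gap to genotype, though not to any single gene. I'll run the comparison as planned and report the two inhibition profiles.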